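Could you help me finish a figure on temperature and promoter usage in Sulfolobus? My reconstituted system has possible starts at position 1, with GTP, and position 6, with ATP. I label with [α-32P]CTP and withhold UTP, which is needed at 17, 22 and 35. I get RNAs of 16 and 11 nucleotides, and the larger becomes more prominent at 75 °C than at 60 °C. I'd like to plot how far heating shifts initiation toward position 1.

Find out where the 16-mer begins before plotting a shift. Withholding UTP makes an imperfect barrier, because polymerase can misincorporate or use contaminating UTP. Heating might change passage through that barrier without changing initiation at all.

1. Tabulate stop minus start. Position 1 predicts 16, 21 and 34 nucleotides, while position 6 predicts 11, 16 and 29. Anything up to the whole 16-mer band could therefore come from position 6.

2. Add a lane with all four nucleotides at each temperature. Short bands indifferent to UTP are probably abortive. In the lanes without UTP, anything above 16 nucleotides reveals leakage, but an empty region there does not rule it out.

3. Run separate reactions with [γ-32P]ATP and [γ-32P]GTP as the only labels. Avoid phosphatase, and include inactive polymerase to check for kinase labeling. The ATP lane matters most, since label in its 16-mer identifies read-through from position 6. GTP label there supports position 1 but still allows a mixture.

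4. At each temperature, measure r, the 16-mer signal divided by the 11-mer signal in the ATP lane. From an otherwise identical CTP-labeled reaction, obtain S, the 11-mer signal per labeled phosphate, and L, the 16-mer signal. Calculate D = S(1 + r) and U = (L − rSn)/m, where n and m count labeled phosphates in the read-through and upstream 16-mers. Plot U/(U + D), provided little RNA passes position 22 and the starts turn over similarly. Do not reuse one temperature's r for the other.

5. Try purer nucleotides and a shorter incubation. A falling 16-mer share would be consistent with leakage.

A blank GTP lane needs caution, because a start requiring abundant GTP may dilute the tracer below detection. Until you have the end-label data, draw each upstream share as a range from zero to its apparent value.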